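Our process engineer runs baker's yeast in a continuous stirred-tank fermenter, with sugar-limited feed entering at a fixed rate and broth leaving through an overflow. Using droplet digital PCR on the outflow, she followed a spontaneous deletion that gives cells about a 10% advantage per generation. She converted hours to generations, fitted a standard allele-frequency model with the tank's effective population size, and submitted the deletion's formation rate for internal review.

This fermenter is a chemostat, and reading frequencies by PCR leaves the inference problem unchanged. A standard Wright–Fisher fit can recover the advantage while overstating formation roughly three- to fivefold, because the rate compensates for mistimed dynamics. Its credible interval does not cover that model error.

Before approval, she should calibrate the fit. She needs a tank simulation in which each genotype grows at rS/(S + k), where r is maximum growth rate, S is sugar concentration and k is the half-saturation constant. It should balance sugar feed, consumption and outflow, include competing beneficial mutants, and draw Poisson divisions, washouts and mutations from inoculation onward.

She should choose known parameters near her estimates, sample the simulations on her PCR schedule, and fit them with both models, noting interval coverage. Dividing her submitted rate by its model's estimated-to-true ratio corrects it. Alternatively, she can report the tank model's fit directly.

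The usual factor is only lightly supported and may differ in her equipment. She should recalibrate whenever selection strength or feeding regime changes.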